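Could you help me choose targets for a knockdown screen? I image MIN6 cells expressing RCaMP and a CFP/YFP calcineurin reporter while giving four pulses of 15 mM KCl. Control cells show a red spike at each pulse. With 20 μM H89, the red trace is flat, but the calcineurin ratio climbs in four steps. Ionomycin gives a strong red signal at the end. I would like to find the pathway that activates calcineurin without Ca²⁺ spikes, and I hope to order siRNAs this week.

Hold the order until you know whether the spikes are gone. Calcineurin depends on Ca²⁺, so a step at each pulse suggests that Ca²⁺ is still rising below RCaMP's detection limit.

Indicator occupancy at concentration C is roughly Cⁿ/(Kdⁿ + Cⁿ). Early RCaMPs have a Kd near 1 μM, whereas YC-Nano50's is about 50 nM. Taking n as 2, a rise from 50 to 150 nM uses about 2% of RCaMP's range and 40% of YC-Nano50's. Your ionomycin control shows only that RCaMP detects a large rise.

Run this experiment first.

1. Keep one set of dishes with RCaMP and the calcineurin reporter.
2. In sister dishes, co-express YC-Nano50 and RCaMP. Leave out the calcineurin reporter, since YC-Nano50 also uses CFP and YFP.
3. Give both sets identical KCl pulses, with and without H89. Add the drug before the first pulse and restore it at every washout.
4. Record the background-subtracted yellow/cyan ratio and the red intensity, normalizing each to baseline. Confirm that both indicators follow every control pulse.
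5. Score spikes from YC-Nano50 in both conditions. Accept only reversible, pulse-locked rises larger than those from buffer-only exchanges.

If YC-Nano50 spikes while RCaMP stays flat, report that spikes persist, as measured in parallel cells. Your screen would then have lost its premise. Do not call the spikes unchanged, because YC-Nano50 saturates and buffers Ca²⁺. Keep RCaMP to distinguish the larger rises.

If neither responds, check that YC-Nano50 is not saturated at rest, for example by seeing whether ionomycin raises its ratio. Only then report no detectable spikes and reconsider the screen.

The evidence for missed spikes under H89 is limited to uncalibrated example traces in MIN6 cells. It leaves open both direct interference with RCaMP and off-target drug effects, so let your own dishes decide, and do not pick targets on the assumption that PKA is responsible.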